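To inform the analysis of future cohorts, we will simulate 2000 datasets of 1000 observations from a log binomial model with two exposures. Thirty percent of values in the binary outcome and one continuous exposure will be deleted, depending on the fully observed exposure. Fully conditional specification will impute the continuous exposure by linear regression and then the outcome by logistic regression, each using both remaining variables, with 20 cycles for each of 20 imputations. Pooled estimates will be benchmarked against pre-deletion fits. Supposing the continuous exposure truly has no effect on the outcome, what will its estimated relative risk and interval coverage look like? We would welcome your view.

The expected result is a relative risk centred on 1, with about 95% coverage. Deletion depends only on the fully observed exposure, so the data are missing at random, and that exposure appears in both imputation models.

One concern with fully conditional specification is that separately specified models may not correspond to any joint distribution, so that results depend on imputation order. For that to matter here, the two models would have to conflict appreciably. They do not: a normal linear regression for the exposure and a logistic regression for the outcome, each with main effects, are a compatible pair. Twenty cycles should be ample for two incomplete variables to lose the influence of their starting values.

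The logistic imputation model does differ from the log binomial model generating the data, which can distort a real effect. Under the null, however, the continuous exposure's coefficient is zero on either scale. Provided it is roughly linearly related to the other exposure, neither imputation step should introduce an appreciable association with the outcome.

The straightforward expectation therefore holds. The mean pooled log relative risk should be very close to zero, matching the pre-deletion fits, although individual estimates will scatter more and intervals will be wider. Nominal 95% intervals should include 1 in about 95% of datasets. With 2000 replicates, the Monte Carlo standard error is about 0.5 percentage points, so coverage of roughly 94–96% would be unremarkable.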